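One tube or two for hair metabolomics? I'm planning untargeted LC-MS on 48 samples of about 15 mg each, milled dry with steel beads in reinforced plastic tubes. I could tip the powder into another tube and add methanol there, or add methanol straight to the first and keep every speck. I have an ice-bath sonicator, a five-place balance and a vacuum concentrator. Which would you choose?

Best answer: Think about what the first tube has been through by the time you reach for the pipette. Repeated impacts gouge a plastic wall, and gouged plastic leaches into organic solvents. Reinforcement keeps a tube from bursting, but doesn't prevent this.

With your one-tube option, the beads open up the surface and methanol carries its contaminants into the instrument. You would keep every speck of hair, yet might see fewer of its metabolites, because the extra background can suppress their signals. Filtering against blanks only gets rid of the spurious peaks.

Use two tubes, and make the move before adding any liquid. Tare the second, transfer the powder without beads, note the mass, and add 1 mL of methanol. Don't chase the residue with a spatula or a rinse, as that brings along what you're trying to leave. Evidence on how much this helps is limited, so compare blanks prepared both ways, which should reveal the difference for your brand.

As for the lost specks, your balance can easily weigh what you recover from 15 mg. Divide each intensity by that recovered mass, and uneven losses are accounted for.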